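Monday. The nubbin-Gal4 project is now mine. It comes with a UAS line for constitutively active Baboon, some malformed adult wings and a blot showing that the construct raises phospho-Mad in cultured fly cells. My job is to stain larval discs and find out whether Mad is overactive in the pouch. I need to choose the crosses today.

The pouch already makes phospho-Mad through Thickveins, which needs Punt. So does Baboon, and nothing in this stock raises Punt. That gives me two questions. How much will Baboon make? Probably little, with dSmad2 competing for the kinase. How much will Thickveins lose? Possibly most of its output. My prediction is thus a darker pouch, despite a blot from cells that had no gradient to lose.

I will cross the driver, carrying GFP, to activated Baboon, Punt, both together, and Thickveins RNAi, keeping driver-only controls. The double matters most. If Punt is running short, replenishing it should bring staining back, perhaps throughout the GFP domain. Punt alone checks whether it raises signal unaided. I will call titration likely at best, as Punt might just boost Baboon.

I must keep discs with empty pouches and check for normal staining outside the GFP before blaming the antibody.

Those adult wings cannot settle the direction, since defects could depend on Mad at another stage even if larval signal is low.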